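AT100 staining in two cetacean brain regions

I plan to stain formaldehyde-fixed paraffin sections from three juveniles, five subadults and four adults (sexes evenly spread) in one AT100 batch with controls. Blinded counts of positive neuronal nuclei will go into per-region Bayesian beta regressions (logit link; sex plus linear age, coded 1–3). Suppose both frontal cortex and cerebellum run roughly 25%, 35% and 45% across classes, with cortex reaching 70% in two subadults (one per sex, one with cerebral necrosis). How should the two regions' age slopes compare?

Let's put the percentages on the scale the model uses. The logits of 25%, 35% and 45% are about −1.10, −0.62 and −0.20, so before adding the two high animals we have a slope near 0.45 per age class in both regions.

With only twelve animals, we might worry that two values of 70% will drag the cortical slope around. Their pull depends on where they sit along the age axis, though. Our mean age code is 25/12, or 2.08, and subadults sit at 2, almost exactly at the pivot. Each high value is about 1.47 logits above its class, and the sum of squared age deviations is about 6.9. A rough least-squares calculation gives a slope change of 2 × 1.47 × (−0.08)/6.9, or around −0.035. They mainly lift the line, and would need to be juveniles or adults to tilt it much. Necrosis might explain one animal's staining, but it gives that animal no extra leverage, and having one of each sex limits any effect on the sex term.

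We should also consider what the extra scatter does. It lowers the cortical model's precision parameter, which widens the slope's credible interval and can flatten the estimate a little, particularly with a prior centred on zero. The cortical interval could therefore include zero while the cerebellar one excludes it, but that would not show that the slopes differ.

We should expect similar positive slopes, roughly 0.45 logits per class in cerebellum and 0.35 to 0.4 in cortex, with cortex having a higher fitted level and more uncertainty. Refitting without the necrotic animal should barely move the slope. These data would give us no good evidence that staining rises with age differently in the two regions.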